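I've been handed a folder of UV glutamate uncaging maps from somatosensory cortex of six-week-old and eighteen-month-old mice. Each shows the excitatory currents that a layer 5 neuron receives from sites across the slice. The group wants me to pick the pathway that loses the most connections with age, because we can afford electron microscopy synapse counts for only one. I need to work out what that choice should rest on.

I can't choose from these maps alone. The flashes also fired parvalbumin interneurons, whose earlier spikes probably kept some excitatory cells quiet. That hides a different share of input in each layer, and perhaps at each age, so I could send the microscopist after synapses that were never lost. GABA-A blockade would trigger epileptiform activity. I'll request both ages with halorhodopsin in parvalbumin cells, mapped with and without yellow light from 7 ms before to 60 ms after each flash. I'll choose the pathway whose decline is largest with those cells silenced.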